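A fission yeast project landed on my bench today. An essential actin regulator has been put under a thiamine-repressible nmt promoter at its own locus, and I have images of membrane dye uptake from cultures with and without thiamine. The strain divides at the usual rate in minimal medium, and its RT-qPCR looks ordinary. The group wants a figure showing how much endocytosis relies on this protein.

Normally one would divide uptake with thiamine by uptake without it, but that treats a strain stripped of its native regulation as wild type. Average transcript and division rate can look fine while endocytosis is impaired. If uptake is already halved, my figure would omit that whole loss.

So I'll integrate the gene, with about 1 kb of its own flanking DNA on each side, into the nmt strain. Then I'll image parent, nmt strain and add-back in one session, with and without thiamine, choosing a dose that lowers the transcript but largely preserves growth. I'll repeat this across independent cultures and in a second transformant.

The figure gets three ratios: untreated to parent, repressed to untreated, and repressed to parent. Any thiamine effect on the parent gets divided out of the repressed value. If untreated uptake is low and the add-back restores it, that gap counts toward the protein's role. Failed rescue sends me looking for another mutation, a cassette effect or a bad add-back. This strain may prove normal, but only the uptake measurement can tell me.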